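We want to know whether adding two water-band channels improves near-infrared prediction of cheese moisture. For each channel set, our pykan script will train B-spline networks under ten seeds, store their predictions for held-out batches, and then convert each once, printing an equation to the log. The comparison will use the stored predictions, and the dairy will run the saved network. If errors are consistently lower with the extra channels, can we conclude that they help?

One conversion per seed would matter if your evidence came from the equations. Choosing and fitting a function for each edge probably magnifies tiny arithmetic differences, so a reproducible network can yield a good formula on one run and a useless one on another. Comparing formulas therefore takes repeats within seeds and a check of each against its network.

Your predictions are stored before conversion, and the dairy will use the network itself. The logged equations may well vary, but they cannot change any number in your comparison.

Go ahead as planned. Compare errors on the same held-out batches, and report the improvement with its uncertainty across batches and its range across seeds. A clear, consistent reduction supports adding the channels for these cheeses, with no further conversions needed.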